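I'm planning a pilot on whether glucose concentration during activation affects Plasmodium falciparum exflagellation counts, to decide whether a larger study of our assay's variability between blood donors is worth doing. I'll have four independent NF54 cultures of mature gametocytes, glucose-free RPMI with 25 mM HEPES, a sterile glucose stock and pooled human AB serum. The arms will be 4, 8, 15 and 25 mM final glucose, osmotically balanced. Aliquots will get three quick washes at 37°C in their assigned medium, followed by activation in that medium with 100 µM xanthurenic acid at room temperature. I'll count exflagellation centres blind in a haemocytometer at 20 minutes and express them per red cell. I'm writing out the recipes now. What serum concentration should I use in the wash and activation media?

The usual starting point is 10% human serum, as in gametocyte culture. That recipe comes from work in which nobody needs to control glucose precisely, so we should check what the serum adds. At a typical 5 mM glucose, it contributes 0.5 mM. That would spoil a glucose-free arm, but our lowest is 4 mM, so we can simply count it towards the total. Even a pool made from dextrose-anticoagulated plasma, assuming 20 mM, would contribute only 2 mM. We therefore have no need to reduce or dialyse the serum to reach our targets.

Could serum hide an effect by supplying its own activating factors? We already provide a strong stimulus with 100 µM xanthurenic acid and cooling, and a single pool contributes equally to every arm. Its other fuels are also constant, and they belong in a pilot meant to explain variability in the ordinary assay. Premature activation during washing is unlikely to come from serum either, since gametocytes normally sit in it at 37°C. Removing it would introduce a new stress just before we measure their function.

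Carryover gives us no reason to change the recipe, because three washes in the assigned medium should leave very little of the original culture glucose. Keeping serum the same throughout also means that activation brings only the intended changes in temperature and xanthurenic acid.

I am confident that we should use 10% pooled AB serum by volume in both the wash and activation media for all four arms. Measure the pool's glucose once and subtract its contribution when calculating the stock additions. If it reads 5 mM, for example, we add glucose to supply the remaining 3.5, 7.5, 14.5 and 24.5 mM.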